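A process can run through an entire phase before anyone measures it, and the record will give no hint of what was missed.

Pharmacologists meet this when they block protein synthesis to ask whether a gene can switch on without it. Some transcripts lag at one hour but recover by two, probably because stress signals build and repressors are lost. Measured only then, they seem never to have been affected.

Zebrafish researchers meet it when they damage sensory hair cells for a day and only afterwards add a label for DNA copying. Replacement cells can appear without extra labelling, probably because their precursors did the copying during the damage.

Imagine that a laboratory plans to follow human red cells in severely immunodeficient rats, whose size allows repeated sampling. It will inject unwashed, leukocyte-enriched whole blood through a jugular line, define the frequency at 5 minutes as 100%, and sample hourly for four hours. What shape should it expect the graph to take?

Five minutes sounds prompt, but lateness depends on the speed of the process. Like the second-hour transcript reading and the belated label, this bleed may follow the main event, here an exit of cells from the blood. Because it also sets the scale, survival would be overstated throughout, and returning cells would seem to come from nowhere.

In immunodeficient NSG mice, this preparation is already at a low by 5 minutes, probably because cells are temporarily held in tissues. The normalized curve tends to rise above 100% over 2–4 hours, and the dip never appears on it. A rise is thus worth anticipating in rats, though they might destroy the cells instead. To find out, the laboratory should sample a pilot densely from 1 minute, include washed fluorescent rat red cells as a tracer, confirm that these stay stable, and divide each human-to-tracer ratio by the ratio injected.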